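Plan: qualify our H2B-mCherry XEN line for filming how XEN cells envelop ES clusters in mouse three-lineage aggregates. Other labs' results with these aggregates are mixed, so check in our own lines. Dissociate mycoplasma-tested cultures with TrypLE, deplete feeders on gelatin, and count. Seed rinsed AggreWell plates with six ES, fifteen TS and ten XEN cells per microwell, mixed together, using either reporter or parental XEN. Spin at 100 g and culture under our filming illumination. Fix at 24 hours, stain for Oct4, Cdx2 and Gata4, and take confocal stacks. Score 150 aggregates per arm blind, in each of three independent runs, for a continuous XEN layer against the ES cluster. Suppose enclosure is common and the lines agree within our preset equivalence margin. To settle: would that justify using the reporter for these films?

Qualifying this reporter means showing that labelled XEN cells still envelop ES clusters under the conditions used for filming. Mixed results elsewhere raise the possibility that neither line would assemble properly, making agreement meaningless. The supposed outcome removes that concern, because enclosure is common in the laboratory's own cells and the lines agree within a margin set beforehand.

A second risk is that seeding could produce an outer XEN layer without any active rearrangement. However, the three cell types are mixed before spinning, and brief centrifugation is very unlikely to arrange one as a continuous sheet against another. Enclosure at 24 hours is therefore good evidence of sorting and spreading. Cell numbers will vary between microwells, and a few feeders may persist, but both arms share those effects.

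The histone fusion could impair division or movement, and exciting mCherry could cause damage that would never appear in the dark. Culturing both arms under the filming illumination tests the combined burden directly. Gata4 staining identifies XEN cells in both arms, so scoring does not depend on the reporter, while Oct4 and Cdx2 distinguish contact with the ES cluster from contact with trophoblast cells. Confocal stacks also reveal gaps that a single plane would miss.

Fixation at one time leaves open the possibility that the lines reach the same arrangement at somewhat different speeds. That would matter for a claim of identical kinetics, but the decision here is whether the reporter is a reasonable tool for watching enclosure. The early endpoint covers the process of interest, and a serious delay should reduce the fraction enclosed. Later failure to form embryo-like structures would not undermine films of this initial step.

The remaining risk of a subtle reporter effect appears small and does not warrant a change. With reasonably high confidence, the supposed result would justify using the line to film enclosure over the first 24 hours, so the work should go ahead as planned.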